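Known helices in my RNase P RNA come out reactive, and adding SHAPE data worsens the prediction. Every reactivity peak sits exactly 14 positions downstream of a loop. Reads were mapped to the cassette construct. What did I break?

You almost certainly have a numbering offset, and the data are fine. The standard structure cassette has a 14 nt 5' linker, so reactivities numbered against the construct land 14 positions downstream on the bare RNase P sequence.

Drop the first 14 rows, subtract 14 from the remaining positions, and remove the 3' linker and primer binding site. Check that the length and nucleotide identities match your folding sequence exactly, keeping missing values as -999. Alternatively, fold the whole construct with the original file.

The peaks should now sit in loops. If the long-range pseudoknot helices are still missing after refolding, try ShapeKnots, since standard folding excludes crossing pairs.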